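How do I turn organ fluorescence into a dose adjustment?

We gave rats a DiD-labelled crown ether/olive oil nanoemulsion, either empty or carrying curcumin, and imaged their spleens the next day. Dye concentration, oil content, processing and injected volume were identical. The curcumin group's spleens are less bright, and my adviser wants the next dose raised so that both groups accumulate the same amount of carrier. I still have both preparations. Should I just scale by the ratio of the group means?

Don't raise it yet, because delivery may already be equal. Curcumin can dim DiD in shared droplets, however far apart their spectra look. Resuspend your preparations, read matching water dilutions at 644/665 nm and constant gain, and find R = (loaded − blank)/(drug-free − blank). Expect a value under 1. Dividing the curcumin group's background-subtracted signal by R gives only a tentative correction, since tissue may alter the effect. Before changing doses, repeat with DiR. Curcumin seems to spare it, but evidence is sparse, so check that pair's R too.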